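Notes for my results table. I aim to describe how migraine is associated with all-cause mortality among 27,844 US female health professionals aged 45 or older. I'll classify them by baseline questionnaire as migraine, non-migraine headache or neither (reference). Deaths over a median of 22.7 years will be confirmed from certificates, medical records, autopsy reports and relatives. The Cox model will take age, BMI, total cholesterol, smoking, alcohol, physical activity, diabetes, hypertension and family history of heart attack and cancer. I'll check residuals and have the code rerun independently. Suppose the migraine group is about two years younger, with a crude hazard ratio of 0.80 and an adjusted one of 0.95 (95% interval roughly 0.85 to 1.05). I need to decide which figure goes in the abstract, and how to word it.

The adjusted 0.95 is the natural figure for the abstract. Mortality at these ages rises by roughly 9–10% per year, so being two years younger would by itself give a ratio near 0.83. That accounts for most of the apparent protection in the crude 0.80.

Could leaving out income and education change this? Both relate to mortality, but these women are all health professionals, which narrows the socioeconomic range, and I already adjust for smoking, BMI, activity, diabetes and hypertension, through which much of that effect runs. As a rough illustration, even a five-percentage-point excess of disadvantaged women in one group, with a remaining hazard ratio of 1.3, would move my estimate by only 1–2%. That would leave the conclusion intact.

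The adjusted figure stands, and the crude one goes beside it in the table. The abstract will read: "Over a median of 22.7 years, migraine was not associated with all-cause mortality compared with no headache history, after adjustment for age and other risk factors (hazard ratio 0.95, 95% confidence interval 0.85–1.05)."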